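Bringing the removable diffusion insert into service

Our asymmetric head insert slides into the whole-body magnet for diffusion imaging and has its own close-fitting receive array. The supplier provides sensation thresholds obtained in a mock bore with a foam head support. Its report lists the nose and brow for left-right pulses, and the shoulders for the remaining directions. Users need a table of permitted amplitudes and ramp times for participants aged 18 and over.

Build the left-right entries from measurements in the magnet. Mock-bore values for a face-stimulating axis can be much too high while the shoulder axes roughly agree.

1. Position volunteers in the receive array as deep as users will, and measure glabella-to-isocenter distance on a localizer. Foam supports can leave heads too far out, adding roughly 20 mT/m per centimeter.
2. Include young adults among 20–30 volunteers, because age raises this axis's threshold most.
3. Bracket first sensation at several ramp times and log its site. Repeat after withdrawing 2 and 4 cm, since this insert's position sensitivity is untested.
4. Fit logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ, using zero-to-peak time τ, amplitude G, and centered age and offset φₖ. This accommodates people who feel nothing at full output.
5. Solve for G at P = 0.5, age 18 and deepest insertion. Tabulate limits below it, since half would feel that amplitude.
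6. Before pooling with the supplier's data, match ages and divide the remaining gap by your position slope. This shows whether a plausible displacement could explain it.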